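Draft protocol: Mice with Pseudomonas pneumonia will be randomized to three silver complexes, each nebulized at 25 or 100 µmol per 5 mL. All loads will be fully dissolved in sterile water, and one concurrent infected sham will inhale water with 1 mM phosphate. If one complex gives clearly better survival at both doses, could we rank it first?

Comments: One vehicle and one control serve every treatment here. That can mislead when a shared additive alters some treatments more than others, since the control shows only what it does alone. With soluble silver complexes, 10% DMSO appears to remove most of the high-dose benefit, so giving it to everyone can scramble a ranking.

That problem requires a cosolvent, however, and these complexes are all in plain water. A clear winner can be ranked first for this model and these doses. Proceed as drafted:

1. Keep all three complexes in water at both doses.
2. Run the single sham alongside them.
3. Rank by treated survival minus sham survival, with confidence intervals.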